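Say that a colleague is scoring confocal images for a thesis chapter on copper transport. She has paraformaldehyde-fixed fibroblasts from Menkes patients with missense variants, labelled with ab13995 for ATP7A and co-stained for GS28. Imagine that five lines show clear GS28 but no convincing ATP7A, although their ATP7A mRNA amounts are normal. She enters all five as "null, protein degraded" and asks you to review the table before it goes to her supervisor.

The table as drafted could describe cells with a normal amount of ATP7A as having none. About one in three unstained missense lines gives a normal-looking Western band. Her mRNA data do not establish degradation either. Among unstained lines with normal transcript amounts, a normal band is about as common as exon skipping with no detectable protein.

Ask her to blot all five beside healthy and ATP7A-deleted fibroblasts. She can load 25 µg of lysate per lane and incubate overnight at 4 °C with ab13995 at 1:1,000 and anti-GAPDH at 1:5,000.

A normal band changes the entry to "protein present, location unresolved". It does not justify naming a trafficking defect. A weak or missing band calls for sequencing RT-PCR products across the mutated exon, with healthy cells for comparison, since even they skip exon 10 in some transcripts.

If the chapter must go out before she can run the gel, she should replace all five entries with "not detected by staining, protein level unknown".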